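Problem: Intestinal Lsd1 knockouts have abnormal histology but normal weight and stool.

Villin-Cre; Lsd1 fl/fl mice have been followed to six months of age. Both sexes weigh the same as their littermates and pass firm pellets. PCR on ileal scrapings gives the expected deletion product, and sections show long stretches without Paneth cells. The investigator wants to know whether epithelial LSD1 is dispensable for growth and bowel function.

The usual response is to accept the PCR result and add animals or report no effect. However, a deletion band appears even when many crypts remain unrecombined. Their normal progeny probably sustain the mouse through absorption and secreted factors, and a larger cohort will not remove them.

Suspect the driver first. Expect the constitutive Robine line, Tg(Vil1-cre)20Syr, to leave around 10-40% of the epithelium LSD1-positive in outwardly healthy mice. Villin-Cre 1000 (JAX 021504) deletes fully, causing slow weight gain and, in most animals, diarrhea by about three months.

To correct the problem, work through these steps.

1. Look up the driver's allele. If it is the Robine line, replace it with JAX 021504.
2. Breed the new driver to fl/fl mice and backcross Cre-positive fl/+ progeny to fl/fl. Knockouts and Cre-negative fl/fl controls each make up a quarter of the pups.
3. Hold off expansion until several knockouts have been stained for LSD1 on duodenal, jejunal, ileal and colonic Swiss rolls. The stroma must stain.
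4. Compute escape = LSD1-positive crypts / crypts scored, by segment and animal. No safe cutoff is known, so require a value near zero and change drivers if patches keep appearing.
5. Record weights from two weeks of age at the latest, since the gap opens around the move to solid food.
6. Rescore escape at necropsy. Lysozyme-positive crypts are suspect because full knockouts lack Paneth cells.

For independent support, use separately validated Villin-CreERT2 adults. Gavage them and their controls with 2 mg of tamoxifen daily for five days, and wait four weeks or more for existing Paneth cells to clear. Expect slower weight gain but much less diarrhea than with lifelong loss.

Reports from different laboratories are mixed, and without a direct driver comparison, strain effects remain possible. Verify both deletion and phenotype locally. If the original mice prove mosaic, conclude only that they tolerate partial loss.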